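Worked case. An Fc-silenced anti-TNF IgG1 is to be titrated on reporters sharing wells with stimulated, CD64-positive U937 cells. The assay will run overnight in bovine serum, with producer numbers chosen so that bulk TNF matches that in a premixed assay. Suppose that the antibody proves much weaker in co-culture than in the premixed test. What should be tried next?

Solution. The assays match in amount of target but differ in its delivery. Material secreted steadily at close quarters is probably harder to intercept than material bound beforehand, whatever its average concentration. Holding the inhibitor on the source may compensate.

Here the U937 cells are the source, and silencing prevents attachment to their CD64. A sound antibody might therefore be rejected as a poor binder.

For IL-23 from THP-1 cells, the silenced IC50 rises about tenfold in co-culture, while wild-type IgG1 merely keeps its soluble potency. Whether TNF behaves likewise needs testing. Put the same variable regions on a wild-type Fc, and titrate both forms in both assays, starting 100-fold above the highest expected IC50. If the explanation holds, they should match when premixed and separate in co-culture, where blocking CD64 should push wild type toward the silenced value.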